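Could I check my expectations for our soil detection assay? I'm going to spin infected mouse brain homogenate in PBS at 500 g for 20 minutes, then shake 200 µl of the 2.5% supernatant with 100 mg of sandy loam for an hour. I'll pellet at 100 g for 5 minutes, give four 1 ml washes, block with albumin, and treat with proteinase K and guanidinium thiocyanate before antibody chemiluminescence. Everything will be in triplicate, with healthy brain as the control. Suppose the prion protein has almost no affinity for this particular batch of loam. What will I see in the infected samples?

My first thought is that you'll see very little. If the prion protein barely binds this loam, it will stay in the liquid and be poured away, leaving almost nothing in the pellet for the antibody to detect.

What gives me pause is that disease-associated prion protein is aggregated and resists proteinase K. If aggregates came down with the soil under their own weight, they would give a signal that looked like binding, and healthy brain wouldn't reveal the mistake. So could they come down here?

You first clear the homogenate at 500 g for 20 minutes, which is 10,000 g-minutes, and keep only what stays suspended. The soil spin is 100 g for 5 minutes, or 500 g-minutes, about twenty times less. Anything that sediments readily in that second spin should already have been removed by the first. The remaining material would have to clump into much larger particles during the hour of shaking, and I see little reason to expect that on any scale in a dilute, cleared homogenate.

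Then there's the liquid trapped between the grains. Suppose roughly 50 µl stays behind each time. Each 1 ml wash dilutes it about twentyfold, so four washes give something like a hundred-thousandfold reduction. Even with imperfect mixing, very little free protein would remain. Neither route looks capable of producing a convincing positive.

So the first reading holds. Your infected samples should give chemiluminescence at or close to the healthy brain background in all three replicates, with at most a faint trace from the little that does bind. Nearly all the prion protein will have left in the first supernatant and early washes, so the low reading will reflect poor retention by this loam, even though the starting material was infected.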